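A biologist who sees a stain for RNA appear in a freshly cut tadpole tail, then fade with healing, naturally assumes that injury briefly switched on a gene. But the notochord, the tail's stiffening rod, admits reagents poorly. Cutting opens it and healing seals it, so the stain can change while the gene does nothing new.

Identical handling, in other words, does not guarantee that a treatment reaches its target. Bear that in mind for a problem from the chest clinic.

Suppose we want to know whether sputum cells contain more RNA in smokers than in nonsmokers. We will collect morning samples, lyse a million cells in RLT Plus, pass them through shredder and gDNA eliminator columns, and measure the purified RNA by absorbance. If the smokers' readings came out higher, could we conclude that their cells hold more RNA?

Here too, a step must act on something enclosed. Sputum carries bacteria, whose walls correspond to the sealed rod, and DNA removal corresponds to the stain. The bacteria probably survive lysis, sheltering their DNA, which ends up in the RNA preparation. Whereas the tadpole loses signal, this measurement gains it, because DNA absorbs ultraviolet light too. A difference in bacteria could pass for a difference in human cells.

Longer treatment helps the tadpole stain, but prolonged or repeated DNase damages RNA. Open the bacteria first instead. Five minutes of vortexing in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, followed by a minute at 12,000 × g and then the eliminator column, can make their DNA undetectable. Confirm this with universal bacterial primers on RNA that has not been reverse transcribed. Bacterial RNA will remain, so base any claim about the smokers' own cells on human-specific RT-qPCR.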